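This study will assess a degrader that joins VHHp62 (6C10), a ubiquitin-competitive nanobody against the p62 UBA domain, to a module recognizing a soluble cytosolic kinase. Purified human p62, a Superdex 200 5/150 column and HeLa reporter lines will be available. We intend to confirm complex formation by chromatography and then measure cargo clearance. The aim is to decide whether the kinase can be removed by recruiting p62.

Assembly will be assessed first. This nanobody breaks up p62 oligomers even though they form through the distant PB1 domain. Collecting only the void would miss the complex, and a negative degradation result could wrongly condemn the kinase as a target.

1. We will incubate 12.5 µM p62 with 0–8 molar equivalents of nanobody for 2 h at 4 °C. We will run 10 µL at 0.3 mL/min, alongside nanobody alone and 50 µM assembly-defective K7A/D69A p62.

2. Every fraction will be retained and examined on gels, with precipitation and proteolysis excluded. Intact p62 moving later, toward the mutant, will be scored as disruption. Nanobody-bound p62 in the void will count as surviving large assemblies.

3. We will test soluble, chemically multimerized, self-oligomerizing and mitochondrial mCherry-GFP reporters bearing the module's recognition site, scoring red-only puncta and protein loss at 72 h. Each will also be tested with p62 fused directly to the targeting module, as will the kinase itself. This control separates a limitation of the nanobody from undegradable cargo.

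4. Any clearance will be retested in p62 and ATG5 knockouts to confirm dependence on both.

Mitochondrial clearance will not be accepted as evidence that soluble cargo can be cleared. Recruited p62 must oligomerize to remove soluble cargo, whereas a mitochondrial scaffold partly substitutes. A degrader using this nanobody can clear mitochondria and self-oligomerizing cargo while failing on soluble and chemically multimerized cargo. We would describe lost assembly as the likely cause of that pattern, since blocked ubiquitin binding could also explain it.

If neither construct clears the kinase, we will not blame the nanobody alone. If only the direct fusion clears it, we will conclude that the kinase is degradable and first try a replacement binder that preserves both assembly and ubiquitin binding.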